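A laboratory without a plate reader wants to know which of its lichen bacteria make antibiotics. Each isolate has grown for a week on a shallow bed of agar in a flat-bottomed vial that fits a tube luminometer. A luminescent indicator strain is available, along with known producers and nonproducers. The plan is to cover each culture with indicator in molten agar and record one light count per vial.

A luminometer adds up light from the whole vessel, so a few survivors can hide a large dead zone. Hydrophobic antibiotics appear to spread poorly through agar, leaving indicator cells glowing at the wall. If uninhibited cells shine at 10,000 times background, a surviving 1% still gives 100 times background.

Add the indicator in broth instead, where cells and antibiotic can mix. Dilute a growing culture to about 5 × 10^5 CFU/mL in nutrient broth and cover each agar bed with the same volume. Incubate humidified at 30°C and read at 24 hours, then at 48 hours for slower producers.

Nonproducers can dim the indicator through competition, so accept only vials that fall to background. The cutoff is the mean of indicator-free blanks plus four of their standard deviations.

Support for this approach comes from microplates and only two indicators, and the benefit varies with the indicator. Check that your known strains separate in vials, including one that makes a hydrophobic antibiotic, and image some vials for luminous rings. Confirm hits independently, since darkness does not prove killing.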